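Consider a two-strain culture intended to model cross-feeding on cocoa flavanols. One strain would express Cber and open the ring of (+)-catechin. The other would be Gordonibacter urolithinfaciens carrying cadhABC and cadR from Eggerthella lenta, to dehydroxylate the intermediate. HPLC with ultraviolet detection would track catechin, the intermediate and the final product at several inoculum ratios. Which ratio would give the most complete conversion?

The three traces arise from two consecutive reactions. Let v1 be the rate of ring opening and v2 the rate of dehydroxylation. Ignoring side reactions, the intermediate changes at v1 − v2, and the product accumulates at v2.

Now write v2 = N × a, where N is the Gordonibacter cell density and a is the activity per cell at the prevailing intermediate concentration. Adjusting the inoculum changes N and the supply of intermediate, which helps only if a can exceed zero.

With cadhABC and cadR alone, a is zero. The enzyme needs accessory genes whose functions this host does not provide. The pathway would therefore stall at the intermediate at every ratio, which could be mistaken for poor exchange between the partners.

To make a positive, add the complete shared accessory set from the end of the enzyme's tandem dehydroxylase array. Select it by inspecting the locus, keeping even irrelevant-looking genes. It is constitutively expressed, so induction data will miss it.

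Build that strain first, then run the ratio series, comparing product peaks with donor cultures and empty-vector co-cultures.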